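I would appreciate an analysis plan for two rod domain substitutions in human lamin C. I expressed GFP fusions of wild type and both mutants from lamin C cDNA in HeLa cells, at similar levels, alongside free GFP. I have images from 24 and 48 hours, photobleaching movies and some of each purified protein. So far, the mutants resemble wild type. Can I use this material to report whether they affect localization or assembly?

Images like yours show where tagged lamin accumulates, while recovery curves arise as unbleached molecules replace bleached ones. Incorporation into the lamina slows that exchange. In lamins ending in a CaaX motif, a farnesyl anchor can also hold protein still at the rim, so those need testing with and without farnesylation. You expressed lamin C, which has no CaaX motif and is never farnesylated. Your existing constructs are sufficient, and the ordinary comparison is appropriate.

1. Select cells across the same brightness range for wild type and both mutants, so that expression differences do not pass for mutation effects.
2. Score about 200 cells per construct at each time point. Record a cell as nuclear or cytoplasmic when at least 75% of its signal lies there, and as mixed otherwise. Compare matching times, because nuclear accumulation is gradual.
3. Analyze bleaches at the rim, in the nucleoplasm and, where there is enough signal, in the cytoplasm separately. After correcting for background and imaging losses, calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach).
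4. Where a circular spot recovers measurably, estimate the diffusion coefficient as w²/(4t), with w the radius and t the recovery half-time. Use free GFP as your reference for rapid movement.
5. Incubate each purified protein at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare soluble fractions with wild type, adding a known nonpolymerizing mutant as a control. A pellet may contain either filaments or aggregates.

If the numbers match wild type, report that neither substitution detectably changes lamin C localization, mobility or sedimentation under these conditions. Mention the usual qualification that HeLa cells contain endogenous lamins, which can help incorporate a mutant. If cytoplasmic signal rises, consider both impaired import and impaired retention.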